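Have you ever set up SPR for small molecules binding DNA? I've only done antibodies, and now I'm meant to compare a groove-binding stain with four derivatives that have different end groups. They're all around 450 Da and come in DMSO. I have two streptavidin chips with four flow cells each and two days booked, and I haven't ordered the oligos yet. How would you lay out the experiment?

I'd immobilize biotinylated hairpins and run all five compounds over one chip, keeping the second spare.

1. Order HPLC-purified target, altered-site and nonbinding hairpins now. For an AT binder, give the altered site two central GC pairs, since one may be tolerated. Heat and snap-cool before use.
2. Leave cell one blank and capture 300 to 500 RU of one hairpin in each remaining cell. Expect only about 20 to 30 RU for 1:1 binding.
3. Use HBS-EP with 1% DMSO, matched samples, solvent correction and blank injections.
4. On day one, scout 1 nM to 10 µM at 50 µL/min. Regenerate with 1 M NaCl if needed.
5. On day two, run eight concentrations around each Kd in duplicate, repeating the parent last to check drift.

Fit steady-state responses, or use single-cycle kinetics if dissociation is slow. Reference against the blank cell and fit all three hairpins, since a derivative missing a groove-contacting group might prefer a sequence the parent rejects. Stains stick to tubing, so check blanks for carryover.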